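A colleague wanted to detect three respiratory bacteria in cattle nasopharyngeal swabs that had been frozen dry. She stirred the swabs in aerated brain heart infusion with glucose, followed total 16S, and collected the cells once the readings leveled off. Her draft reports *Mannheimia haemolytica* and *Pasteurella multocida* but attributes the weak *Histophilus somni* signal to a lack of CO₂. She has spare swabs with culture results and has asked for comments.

The harvest time needs checking before the atmosphere is blamed. Despite its pure-culture requirements, *H. somni* can increase from swabs in this broth, but it peaks near 14 hours. Total 16S reflects the dominant organisms and flattens about four hours earlier. She should incubate the spares, sample at zero and every two hours from 8 to at least 16, and plot each species' qPCR signal separately for culture-positive and culture-negative swabs. The right harvest is where the targets are jointly highest in positives. These timings have limited support, so her own curves should decide.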